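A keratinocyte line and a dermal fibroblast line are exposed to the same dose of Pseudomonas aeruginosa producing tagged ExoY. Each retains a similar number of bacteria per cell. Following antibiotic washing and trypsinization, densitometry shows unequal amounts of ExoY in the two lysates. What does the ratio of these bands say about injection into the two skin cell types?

Begin with what survives trypsin. Let each cell carry E external bacteria, each injecting an amount a, and I internal bacteria, each contributing an amount b, whether retained or secreted. In a simple model, the signal per cell is

S = aE + bI.

The question concerns a, but plating measures only E + I. Normalizing to that total gives

S/(E + I) = a(1 − f) + bf,

where f is the internalized fraction. This fraction can differ severalfold between lines, so their signals can differ even when a is identical. Dividing by E also fails, leaving a + bI/E.

We therefore need E and I separately. On matched slides, label bacteria before permeabilization, then fix, permeabilize, and relabel in a second color. Double-labeled bacteria give E, and those with only the second label give I. Score about 150 cells per condition across independent experiments.

Now compare between-line ratios of S, E, and I. If S scales with I, uptake could explain the bands. If I is negligible or similar, differing injection is reasonable. Because b is unknown and may vary, the counts yield no corrected value of a.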